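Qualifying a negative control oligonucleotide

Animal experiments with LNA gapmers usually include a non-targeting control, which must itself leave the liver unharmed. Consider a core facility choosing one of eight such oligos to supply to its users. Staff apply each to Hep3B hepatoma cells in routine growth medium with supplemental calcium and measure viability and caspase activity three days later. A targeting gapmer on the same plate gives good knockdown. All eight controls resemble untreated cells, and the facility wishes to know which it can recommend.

When the desired result is an absence of effect, the assay must first be shown capable of detecting harm. Knockdown establishes only that delivery works. Routine medium contains glucose, from which hepatoma cells can generate much of their ATP without mitochondria. Since mitochondrial injury appears to contribute to gapmer hepatotoxicity, an oligo that injures mouse liver may produce only a faint response. Substituting galactose makes the cells dependent on oxidative metabolism and can expose far clearer cell death and caspase activation.

The facility should repeat its test as follows.

1. Add 5 mL FBS, 0.5 mL of 1 M galactose and 0.45 mL of 1 M CaCl₂ to 43.55 mL glucose-free DMEM. Oligo or vehicle completes the 50 mL. Low-glucose DMEM is unsuitable as the base.
2. Make an otherwise identical glucose medium for comparison.
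3. In both media, apply graded concentrations of each oligo up to about 2–3 µM, including one gapmer known to injure the liver and one known to be tolerated.
4. Try exposures from two to five days, and select those that best resolve the two standards. Earlier negatives are unreliable, as cell loss takes roughly three days.
5. Remove background from each signal and divide by the corresponding value for oligo-free cells in that medium. This allows for the effect of galactose on growth.
6. Reject the run if untreated galactose cultures are unhealthy or the standards fail to separate. Otherwise, use the standards to set acceptance limits.
7. Set aside oligos that cause concentration-dependent viability loss or caspase activation in galactose. Propidium iodide can confirm death, and JC-1 can reveal mitochondrial depolarization.

The predictive accuracy of this test is not established, so the facility should check it in Hep3B using oligos with documented animal outcomes. A passing control remains provisional until tested in mice, because human hepatoma cells can overlook immune-mediated injury and unintended binding to mouse RNAs.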